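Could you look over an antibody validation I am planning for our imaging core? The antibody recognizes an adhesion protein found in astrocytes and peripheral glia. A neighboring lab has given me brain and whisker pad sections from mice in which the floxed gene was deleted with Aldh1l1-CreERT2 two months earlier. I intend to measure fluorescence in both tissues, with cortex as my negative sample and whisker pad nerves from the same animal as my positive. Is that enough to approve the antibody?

Ask for tamoxifen-treated Cre-negative littermates and make them your positive sample. Despite its reputation as an astrocyte line, this driver can reduce a floxed protein in tongue nerves, and Aldh1l1 is detectable in Schwann cells of tumor-bearing tongue. Your intended positive could therefore be depleted, leading you to reject a good antibody. That evidence does not establish what happens in healthy whisker pad, so check there directly.

First, look for Aldh1l1 in S100-positive cells of the pad. If the donors have a Cre reporter cross, count the share of SOX10-positive nerve cells that are labeled, since Aldh1l1 protein alone does not prove transgene activity.

Next, trace nerves in the S100 channel, measure your antibody's signal above background, and compare genotypes with each mouse contributing one average. Compare cortex between genotypes as well.

Weaker nerve staining in Cre-positive animals would fit a specific antibody. Residual signal could come from unrecombined cells, other cell types or long-lived protein. If the nerves look alike, confirm brain induction and assay nerve recombination before describing them as spared.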